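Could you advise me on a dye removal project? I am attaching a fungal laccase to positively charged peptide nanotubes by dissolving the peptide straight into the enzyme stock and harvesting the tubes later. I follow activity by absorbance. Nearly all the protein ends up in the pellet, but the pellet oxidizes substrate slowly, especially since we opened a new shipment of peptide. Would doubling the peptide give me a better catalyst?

Capture is already good, and extra peptide could make things worse. Unassembled molecules can inhibit enzymes that tolerate completed tubes, and your older supply may have partly assembled on the shelf. This is unproven for laccase, so compare equal amounts of fresh peptide and isolated tubes against an enzyme-only control. If just the fresh peptide inhibits, grow tubes without laccase for three days at room temperature. Sediment them at about 400,000 g for an hour at 4 °C and replace the liquid to remove residual monomer. Then add laccase, allow 16–20 hours at 4 °C, and collect.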